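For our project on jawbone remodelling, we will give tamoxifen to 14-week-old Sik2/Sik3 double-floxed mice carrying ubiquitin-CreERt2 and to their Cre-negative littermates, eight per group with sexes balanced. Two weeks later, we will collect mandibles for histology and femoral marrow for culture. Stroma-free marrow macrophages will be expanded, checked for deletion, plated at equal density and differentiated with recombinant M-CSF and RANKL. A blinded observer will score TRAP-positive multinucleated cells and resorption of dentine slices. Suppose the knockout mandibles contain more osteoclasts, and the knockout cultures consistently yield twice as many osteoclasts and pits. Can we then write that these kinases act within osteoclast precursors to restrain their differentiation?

Your claim requires the difference to arise from losing the kinases in the precursors themselves. The mandibles cannot establish that, because ubiquitin-CreERt2 deletes throughout the body. SIK inhibition is part of how PTH signals in osteoblasts and osteocytes, and losing SIK2 and SIK3 there raises RANKL, which could increase osteoclast numbers even if the precursors were normal.

Your cultures remove several alternatives. Stroma-free conditions and recombinant cytokines exclude an ongoing supply of extra stromal RANKL, equal plating removes a simple difference in starting cell number, and blinding guards against scoring bias. The pits show that the cells are functional osteoclasts.

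However, those cells will have spent two weeks in an animal with altered bone turnover, marrow signals and potentially mineral metabolism. That exposure could enrich the marrow for readily differentiating precursors or prime them to respond to RANKL. Equal numbers of macrophages need not contain equal numbers of competent precursors. Expansion in M-CSF may erase transient signals, but differences in population composition and chromatin state can persist through several divisions. Confirming deletion shows that the cells lack the genes, without showing that this is why they behave differently. A consistent twofold increase could therefore come from either an intrinsic effect or their history in the mouse.

To separate these, take marrow from tamoxifen-naive double-floxed CreERt2 mice, split each macrophage preparation between 4-hydroxytamoxifen and vehicle, and confirm deletion before running the same differentiation assay. Treat CreERt2 cells without floxed alleles in parallel to control for the drug and Cre activation. If deletion in the dish reproduces the increase, your sentence is supported.

On the present design alone, you run a real risk of attributing an effect of the marrow environment to kinase action within precursors. Until you have the in vitro deletion result, write only that global Sik2/Sik3 deletion increases mandibular osteoclast numbers and the osteoclast-forming capacity of marrow macrophages.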